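An enzymologist would naturally assume that a faint fluorescence change means that little is happening. Yet a labelled ATP molecule can brighten as its enzyme changes shape, then dim as the product leaves. Overlap between the two probably hides some real steps. In general, a small net signal need not have small ingredients.

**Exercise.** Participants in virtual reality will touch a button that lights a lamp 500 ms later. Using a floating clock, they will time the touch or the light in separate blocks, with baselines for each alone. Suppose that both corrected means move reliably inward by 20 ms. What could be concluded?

**Solution.** Each mean is a net signal, and its component trials may differ greatly. In keypress-and-tone tasks, people occasionally report the wrong event, so suspect that here. Whereas the enzyme's signals oppose each other, these large errors would simply be diluted by correct trials. Since 20/500 is 4%, one mistake in 25 could produce the entire result.

We could conclude only that reports shifted, because means cannot separate perceptual binding from such mistakes. To go further, fit each person's untrimmed reports, with sensory distributions fixed from baseline. Use AIC to compare a no-change model, a mixture allowing wrong-event reports, and causal-inference models in which apparently related events attract each other. A clear win for causal inference would support a perceptual shift, whereas a win for the mixture would suggest that mistakes contribute, without proving binding absent.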